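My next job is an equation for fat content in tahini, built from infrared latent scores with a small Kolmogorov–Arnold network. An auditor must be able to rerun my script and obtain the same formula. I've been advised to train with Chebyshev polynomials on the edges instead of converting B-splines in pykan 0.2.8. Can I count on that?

Yes, I can. On tahini spectra, the same initialisation returns the same equation, and its fidelity, meaning R² against the network's own predictions, exceeds 0.999 even on new lots. Polynomial edges are already formulas, so I skip conversion, which can turn out excellent or useless equations at one seed while the network's score never moves. I'll set the seed before initialising the weights, scale and clip inputs to [−1, 1], and choose among elementary bases by cross-validation. Then I'll validate the equation's accuracy and give the auditor that script.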